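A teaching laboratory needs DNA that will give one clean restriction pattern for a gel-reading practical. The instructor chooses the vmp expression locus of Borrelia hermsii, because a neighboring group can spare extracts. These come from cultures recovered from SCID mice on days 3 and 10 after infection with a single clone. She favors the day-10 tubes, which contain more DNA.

What are her students likely to see with those tubes? Most will probably show the founder pattern plus extra bands, because serotype switching proceeds even in mice lacking antibodies.

Which extracts should she try first? She should try day 3, when variants have had less time to accumulate.

Can she assume those are uniform? She cannot, because the evidence is slight, and clean day-3 typing comes from immunocompetent mice. She should digest each amplicon completely, run it beside the inoculum's, and choose an extract without additional bands.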